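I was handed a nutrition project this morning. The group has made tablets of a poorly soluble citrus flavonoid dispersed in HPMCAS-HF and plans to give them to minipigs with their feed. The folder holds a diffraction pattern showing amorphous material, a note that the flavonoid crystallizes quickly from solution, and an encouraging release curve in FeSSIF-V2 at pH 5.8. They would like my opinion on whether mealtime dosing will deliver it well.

I should measure release down to pH 5.0 before endorsing mealtime dosing. This polymer can look excellent at 5.8 yet barely dissolve at 5.0–5.5, and a quick crystallizer could turn crystalline while waiting inside it. That matters in fed cynomolgus monkeys, whose intestines are reportedly around pH 5–6. I can't assume minipigs are the same, so I'll look up their fed range and extend mine if needed.

I'll start with FeSSIF-V2 at 5.0, 5.5, 5.8 and 6.0, changing nothing else, plus FaSSIF to represent fasting. Each gets three vessels of dispersion tablets and three of a crystalline flavonoid formulation.

Raw concentrations won't tell me whether the dispersion is helping. I need crystalline solubility in each medium so that I can plot S, the dissolved concentration divided by that solubility. I'll load at least double the saturating amount.

I'll keep the tablets intact and stir at 75 rpm for five hours. Going to 150 could break up a gel that I need to see. Another set will visit gastric medium first, since even an hour there might produce crystals. Then I'll put the leftovers under the polarizing microscope to learn whether the flavonoid is just trapped or has already crystallized.

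What would change my advice? If S hovers at or under 1 in the two most acidic media, and the control is indifferent to pH, I'll warn that feed may cut total and peak exposure and make the peak much later and less predictable. Crystals would make me firmer, because dissolving the polymer downstream won't make them amorphous again. Supersaturation everywhere would reassure me.

I'm borrowing thin evidence from another species, so I won't offer numbers. I'll ask for a fed/fasted minipig crossover with both formulations, sampled to 48 hours and covering hours 8–24. If the dispersion lags far behind the control, I'll suspect the formulation.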